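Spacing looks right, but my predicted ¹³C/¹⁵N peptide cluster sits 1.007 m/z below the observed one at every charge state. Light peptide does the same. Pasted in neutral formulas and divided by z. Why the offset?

You've left out the protons that carry the charge. Dividing the neutral mass by z gives M/z, but in positive mode you observe the peptide plus z protons:

m/z = (M + z × 1.007276)/z = M/z + 1.007276

The added mass and the charge both scale with z, so the offset is the same at every charge state. An error in the formula or label count would shrink as 1/z, and the identical shift in the light peptide also clears your labeling.

Add 1.007276 to every m/z value you've already calculated. For example, a neutral mass of 1500.0000 should give 1501.0073 at 1+, 751.0073 at 2+ and 501.0073 at 3+. Your spacing and relative intensities can stay as they are.

A few details matter when you update the calculation:

- Use the proton mass. The hydrogen atom mass, 1.007825, includes an electron and would put you about 1 ppm high at m/z 500.
- If your calculator has a charge or adduct setting, you can keep the neutral formula and select [M+zH] with the appropriate charge. Check whether it adds the protons or only removes electrons, so that they are counted exactly once.
- For negative mode, subtract 1.007276 from M/z for the deprotonated ions.

Check the correction on the light peptide's monoisotopic peak first, which should now agree within a few ppm on a calibrated high-resolution instrument. Then compare the heavy peptide using its fully labeled peak. Small peaks just below that one are expected from residual ¹²C and ¹⁴N, so don't align on the leftmost peak of the heavy cluster.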